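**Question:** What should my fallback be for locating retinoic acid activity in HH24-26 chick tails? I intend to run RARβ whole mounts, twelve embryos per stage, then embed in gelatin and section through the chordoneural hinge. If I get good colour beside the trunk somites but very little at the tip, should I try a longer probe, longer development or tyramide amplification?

**Best answer:** All three options leave you depending on a single downstream response. An indicator that registers only one form of an effect will read low when the effect takes another. Trout vaccine side effects are often graded mainly by abdominal adhesions, so fish with pigmentation or fluid but no adhesions score as nearly unharmed.

Your equivalent of adhesions is RARβ transcription, which is weak in the late tailbud even though retinoic acid is active. You could spend weeks optimising and still underestimate the responding territory.

Change the target to Crabp2. Its DR1/DR2 response elements may be read by different receptor combinations from RARβ's DR5, though that is unproven. Make an antisense probe from the roughly 414-base coding region with short flanks, checking that the template isn't Crabp1. Since trunk colour cannot establish sensitivity at the tip, treat HH19-22 tailbud explants with 5 µM RAR and RXR antagonists for 24 hours. Expect about three quarters to stain more weakly than vehicle controls developed beside them.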